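In a task that requires rats to hold in a center port until a cue, counting early withdraw-and-return events can reveal a group difference that premature reward-port entries miss. At holds over 4 s, young adults of both sexes exposed to ethanol before birth withdraw and return roughly a third to a half more often than controls, with no clear rise in premature entries. Counting only entries, the usual approach, would miss this effect.

**What should I score?**

Score pre-cue withdraw-and-return events per trial as a separate main outcome alongside premature entries, and report both. Count a withdrawal only when the rat returns without entering a reward port, and leave out correction trials that follow errors. Withdrawals are several times more frequent, but they do not replace entries, which can pick up a sex difference that withdrawals miss. Apply the same outlier rule to both, since capping extreme values only for withdrawals could inflate their advantage.

**Do extra withdrawals mean greater impulsivity?**

They could be impulsive responses that are started and then abandoned, but this is unproven. Restless or unsteady animals bobbing in and out of the port could produce the same pattern. Call the events hold breaks unless video or activity measures support a stronger reading.

**Does hold length matter?**

The absolute gap per trial is larger at long holds, although these also give more time to withdraw. At short holds, the difference is detectable with the sexes pooled, but not in males alone. In females it is proportionally as large as at long holds, but statistically borderline. For holds spanning 0.08–12.6 s, analyzing those under and over 4 s separately is workable, though not known to be better than pooling. Choose your split in advance.

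**Will this apply to my task?**

It holds for heavy, binge-like prenatal ethanol exposure in at least one rat strain, in a water-rewarded, two-choice task where withdrawal only pauses the hold timer. Elsewhere, especially if withdrawal is punished or resets the timer, score both measures without assuming that withdrawals are more sensitive.

**Are withdrawals more sensitive in my data?**

By default, name both measures as main outcomes in advance and keep both whatever the result. Use your existing port timestamps to compare their standardized group effects directly, allowing for litter. Significance in only one measure does not settle this. If withdrawals separate the groups clearly better, say so and describe the result as a difference in hold breaks. Otherwise, report both without claiming extra sensitivity for withdrawals.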